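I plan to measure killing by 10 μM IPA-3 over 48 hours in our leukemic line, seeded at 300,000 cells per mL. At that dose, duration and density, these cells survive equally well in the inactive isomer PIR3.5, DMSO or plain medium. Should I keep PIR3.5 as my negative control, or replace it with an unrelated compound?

An "inactive" version of a reagent can shrink the apparent effect if it does some of the same damage. Flies expressing disabled tetanus toxin, for example, can show weakened behaviour, possibly through indirect toxicity, which understates the deficit in silenced animals. Likewise, PIR3.5 kills HL-60 cells so efficiently that IPA-3 looks protective beside it.

For that to mislead you, PIR3.5 would have to kill your cells under your conditions. You already know that it matches both solvent and plain medium, which is exactly the validation each line needs.

Keep it, and run the comparison as planned. Extra death with IPA-3 will argue against redox toxicity shared by the isomers, although it won't alone prove PAK specificity.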